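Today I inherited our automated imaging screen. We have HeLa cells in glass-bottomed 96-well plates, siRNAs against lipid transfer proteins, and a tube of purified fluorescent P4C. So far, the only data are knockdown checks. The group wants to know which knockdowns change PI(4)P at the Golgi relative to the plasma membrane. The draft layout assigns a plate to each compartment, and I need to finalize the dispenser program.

Why two plates? That would make sense for an antibody, which needs digitonin to show the Golgi and saponin to show the plasma membrane. Ours is SNAP-P4C, which reveals both, plus endosomes, under one condition. I'll merge the plates, mark all three compartments and get paired readings from every cell.

Nobody has established why the reagents differ, so I'll program the whole recipe. I'll dispense 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde, PBS), wait 20 minutes at room temperature, rinse twice and quench for 20 minutes (50 mM ammonium chloride, PBS). On ice, I'll wash with buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), then add buffer containing 0.5% saponin, 5% BSA and 500 nM probe for 45–60 minutes. Three cold washes precede 2% paraformaldehyde, for 10 minutes on ice and 10 off, then quenching and rinsing.

My relative score will be mean Golgi over mean plasma membrane intensity, both background-subtracted. Existing evidence is mainly qualitative, so I'll first confirm that GSK-A1 raises it and PI4KIIIβ-IN-10 lowers it, each at 100 nM for 30 minutes.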